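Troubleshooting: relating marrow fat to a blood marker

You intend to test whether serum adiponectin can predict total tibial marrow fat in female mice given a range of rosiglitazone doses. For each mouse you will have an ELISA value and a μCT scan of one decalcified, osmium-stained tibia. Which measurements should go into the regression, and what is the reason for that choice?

Fit the line to tibiae with an unbroken proximal cortex. Bones that have ruptured there give low proximal and total volumes, so they can distort the slope or obscure a real relationship. Their distal fat shows no detectable loss, which makes distal staining useless as a pass mark.

To find them, view proximal cross-sections before segmentation, without knowing dose or ELISA value, and brighten the faint cortex. Look for a break, disregarding vascular canals and patchy stain. List ruptures by dose, batch and handling. Then compare ruptured and intact bones at matching doses, separately above and below the tibia-fibula junction.

The reason for this advice is the low reading itself, which is established in females with drug-expanded fat, like yours. Its mechanism is less certain. Cross-sections suggest that marrow escapes through the opening, but a processing batch effect has not been ruled out. Nobody knows why the wall breaks. Limited evidence links it to very long cold storage combined with air travel, and neither is a proven cause.

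Inspect regardless of history, show the all-bones fit for comparison, and judge the marker on the intact-bone fit.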